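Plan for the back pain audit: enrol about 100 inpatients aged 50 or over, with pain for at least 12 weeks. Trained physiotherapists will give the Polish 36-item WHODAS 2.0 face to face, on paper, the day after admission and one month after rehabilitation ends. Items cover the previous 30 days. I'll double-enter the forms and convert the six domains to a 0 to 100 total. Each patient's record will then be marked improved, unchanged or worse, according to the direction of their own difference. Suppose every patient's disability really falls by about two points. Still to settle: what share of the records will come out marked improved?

The obvious reading is that every patient improves, so every record should be marked improved.

That requires the error in each person's difference to be well below two points. However, answers vary with the interviewer, that day's pain and recall of the past month, and double entry only removes typing errors. As a rough estimate, a between-patient standard deviation of 15 points and a good retest reliability of 0.90 to 0.95 imply an error of 3 to 5 points per interview. The difference between two interviews then has an error standard deviation of about 5 to 7 points. A consistent interviewer bias would cancel if the same person did both interviews, but occasion-to-occasion variation would remain.

A true two-point fall is therefore only about 0.3 to 0.4 of a standard deviation, and the measured change will often point the wrong way. Averaging across 100 patients reduces the standard error to roughly 0.5 to 0.7 points, but does nothing for the individual labels.

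So the obvious reading fails. Expect roughly 60 to 65% marked improved, a few exact ties, and about a third marked worse, although nobody has worsened. Report the mean paired change with its confidence interval, which should usually detect the fall. Reserve individual labels for changes beyond measurement error, roughly 10 to 13 points on these assumptions, and mark the rest as showing no detectable change.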